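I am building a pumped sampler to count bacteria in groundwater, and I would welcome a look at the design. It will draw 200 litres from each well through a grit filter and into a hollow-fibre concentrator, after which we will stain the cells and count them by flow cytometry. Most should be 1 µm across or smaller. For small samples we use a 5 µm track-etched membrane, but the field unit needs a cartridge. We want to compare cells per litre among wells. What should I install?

Most people would reach for a 20 µm sediment cartridge, reasoning that bacteria are far too small to be affected. Yet cultured Synechococcus, about 1 µm across, suffers losses of a third to a half with such cartridges, presumably by becoming caught within the fibrous medium. Spun-bonded and pleated versions both do this, whereas your finer membrane gives almost complete recovery. Groundwater bacteria might be lost in the same way, making your wells look sparser than they are.

First, install a 35 µm pleated polypropylene cartridge. This type can recover about 90% of Synechococcus, which makes it the best opening choice, though 200 litres of dilute well water is a rather different task.

Second, assemble the sampler exactly as it will be used, with its pump, hoses and concentrator. Fill a clean tank with real groundwater, mix it, and count the bacteria by flow cytometry. Use enough water for a full 200-litre run and a reference run.

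Third, pump the 200 litres at field flow, recover the concentrate in your normal way, record its volume, and count it.

Fourth, calculate recovery as the final concentration times the final volume, divided by the starting concentration times the volume pumped. Using the final concentrate captures losses anywhere in the sampler.

Fifth, process the same water with your membrane in place of the cartridge, changing discs as needed. Carry out the paired comparison two or three times, so that you can tell a real shortfall from counting scatter.

Sixth, if the cartridge returns clearly fewer cells, move to a coarser grade, or failing that to another manufacturer. Either swap may leave the deficit in place, so repeat the counts after each one.

Buy just a few 35 µm cartridges now, and order the season's supply once one has matched the membrane at full volume.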